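Does an opening that stays put keep showing the same thing? In young pigs, a hole in the skull doesn't. Bone remodels and the brain tilts, so cortex labelled near the outer edge can end up covered, mimicking failed labelling. Any fixed window can mislead when its contents shift.

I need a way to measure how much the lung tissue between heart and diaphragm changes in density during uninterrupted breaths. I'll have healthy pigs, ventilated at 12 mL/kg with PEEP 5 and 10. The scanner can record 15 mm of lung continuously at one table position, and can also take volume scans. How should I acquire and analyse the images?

My window would also have shifting contents. The scan plane corresponds to the hole, and the descending lung to the cortex. Here, though, the replacement looks like perfectly good data. Density can increase towards the hila by around 3 HU/mm, so inspiration substitutes denser tissue, and I'd underestimate the fall.

The surgeon can widen the hole and find the missing site, but I'll need to estimate what moved. Other groups' results are inconsistent, so I'll verify the gradient myself. I'll record three 5 mm slices simultaneously, exclude large vessels and bronchi, and fit inspiratory density against cranial position for g. At each PEEP, registered volume scans will give caudal displacement d. I'll report observed change − g × d as an unvalidated estimate, beside the raw fall, which is conservative if g proves positive.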